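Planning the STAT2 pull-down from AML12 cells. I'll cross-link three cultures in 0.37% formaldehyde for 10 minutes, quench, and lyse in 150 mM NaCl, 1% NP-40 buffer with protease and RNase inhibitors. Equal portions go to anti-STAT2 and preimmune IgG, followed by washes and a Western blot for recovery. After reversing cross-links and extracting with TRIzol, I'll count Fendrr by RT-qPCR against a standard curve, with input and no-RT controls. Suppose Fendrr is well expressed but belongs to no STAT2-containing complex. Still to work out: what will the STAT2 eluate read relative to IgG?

I need to work out how Fendrr could reach the eluate without being in a STAT2 complex. The obvious route is sticking to beads, antibody and tube walls. A well-expressed long RNA will do that to some extent, and RT-qPCR is sensitive enough to count it, so I shouldn't expect zero. But equal lysate portions with matched amounts of IgG and beads should carry about the same background.

The more serious possibility is that formaldehyde ties bystander RNA to STAT2, which IgG would not reproduce. For that to give convincing enrichment, accidental capture would have to exceed the ordinary bead background several times over. Formaldehyde bridges only very short distances, and 0.37% for ten minutes, followed by quenching, is mild fixation. It should preserve some close contacts without extensively joining unrelated molecules into networks. Quenching also prevents further cross-linking in the lysate. A little incidental capture is possible, but I have no reason to expect it to dominate with cleared lysate and proper washes.

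I also wonder about the ratio when both signals are small. The two antibody preparations may differ slightly in stickiness, and a one-cycle difference near the detection limit already looks like twofold enrichment. The standard curve and input let me judge that in absolute copies and percentage recovery, while the no-RT control reveals any contribution from genomic DNA.

I expect the STAT2 eluate to read about the same as IgG, with a ratio near one, perhaps wandering by roughly twofold between cultures. Both should contain only a tiny fraction of the input Fendrr, possibly too little to quantify. The input should be strongly positive, the no-RT wells should be negative, and the Western should show STAT2 recovered specifically by its antibody, making this a successful pull-down with no Fendrr enrichment.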